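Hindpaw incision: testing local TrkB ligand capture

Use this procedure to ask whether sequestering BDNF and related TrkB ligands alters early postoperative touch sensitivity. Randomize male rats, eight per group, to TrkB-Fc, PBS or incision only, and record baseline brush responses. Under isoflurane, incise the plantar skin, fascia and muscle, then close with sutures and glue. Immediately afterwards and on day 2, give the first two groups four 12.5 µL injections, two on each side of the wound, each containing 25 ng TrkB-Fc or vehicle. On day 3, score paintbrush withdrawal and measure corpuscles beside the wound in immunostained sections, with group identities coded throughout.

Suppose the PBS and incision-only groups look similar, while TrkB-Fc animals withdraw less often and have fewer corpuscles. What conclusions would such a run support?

Begin with the two control groups. Their similarity suggests that the needle passes and 50 µL of fluid had little effect of their own. TrkB-Fc and PBS animals shared the same surgery, anesthesia and injections, and randomization and coded scoring make bias an unlikely explanation for the difference between them.

PBS does not control for the Fc portion, which could in principle act on immune cells in the wound. To explain the result, however, just 100 ng of fusion protein per session would have to reduce both touch responses and corpuscle counts independently of ligand binding. Any inflammation it provoked would more likely increase withdrawal. By contrast, Meissner corpuscles and their light-touch afferents depend on TrkB signaling, so ligand capture is much the likelier explanation. An Fc-only group would confirm this.

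Compare the groups using each rat as one observation, averaging its sections and referring its brush score to baseline. Because TrkB-Fc binds both BDNF and NT-4, attribute the effect to TrkB ligands collectively. The two outcomes were measured in parallel, so the change in corpuscles is a candidate explanation for the behavior, without being established as its cause.

Provided the differences exceed the variation between animals, the run supports the conclusion that local TrkB-Fc reduces brush sensitivity and the number of detectable corpuscles beside the wound on day 3. Endogenous TrkB ligands therefore probably contribute to both after incision in male rats.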